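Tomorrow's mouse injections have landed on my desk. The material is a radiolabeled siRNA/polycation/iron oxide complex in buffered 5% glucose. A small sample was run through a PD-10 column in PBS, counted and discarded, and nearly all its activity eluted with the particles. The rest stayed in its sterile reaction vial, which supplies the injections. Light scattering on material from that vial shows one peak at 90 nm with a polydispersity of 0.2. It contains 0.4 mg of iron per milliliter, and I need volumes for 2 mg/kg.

The PD-10 run makes me pause, because charge-assembled particles can aggregate when desalted into PBS. If those fractions were going into animals, I would put them through a 0.22 µm PVDF membrane and base the dose on what came through.

Here, though, only the discarded sample touched the resin or the PBS. The material for injection never left its glucose buffer, and its own size measurement is satisfactory. The column cannot have aggregated or diluted it. An extra step to remove clumps would just cost me particles, so I'll use the vial's concentration in the ordinary way.

Volume is the prescribed dose multiplied by body mass and divided by concentration. For a 24 g mouse, that gives 2 mg/kg × 0.024 kg ÷ 0.4 mg/mL, or 0.12 mL. In the morning I'll weigh each animal, complete the routine release checks, and confirm that its volume is allowed and carries enough activity after decay. Counting each syringe before and after injection will tell me what was delivered.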